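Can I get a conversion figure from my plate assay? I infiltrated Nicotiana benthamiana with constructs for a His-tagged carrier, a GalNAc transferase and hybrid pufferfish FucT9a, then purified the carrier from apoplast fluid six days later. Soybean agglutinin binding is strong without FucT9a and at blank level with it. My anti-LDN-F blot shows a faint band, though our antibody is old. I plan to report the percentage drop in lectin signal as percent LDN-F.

That figure would probably overstate LDN-F considerably. The lectin misses antennae without GalNAc as well as those where fucose masks it. Hybrid FucT9a can make substantial fucosylated terminal GlcNAc and only limited LDN-F, so your antibody may be fine.

Release glycans from both preparations with PNGase A and label them with anthranilic acid. Acquire negative-mode spectra before and after a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest, which strips unfucosylated antennae. On a core carrying xylose and fucose, look for single LDN-F near m/z 1860 and fucosylated GlcNAc near 1657. Count 1714 as LDN-F lacking core fucose only if it resists digestion.

Divide each product's intensity by the summed glycan intensity after digestion, and report the two products separately. Your control should digest completely, and the ranking should match your blot.

If you need more LDN-F, try Schistosoma mansoni FucTD or FucTE. They also suppress lectin binding, but tend to put LDN-F on most glycans without detectable side product. This guidance is semiquantitative and based on one carrier, so repeat the analysis after switching.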